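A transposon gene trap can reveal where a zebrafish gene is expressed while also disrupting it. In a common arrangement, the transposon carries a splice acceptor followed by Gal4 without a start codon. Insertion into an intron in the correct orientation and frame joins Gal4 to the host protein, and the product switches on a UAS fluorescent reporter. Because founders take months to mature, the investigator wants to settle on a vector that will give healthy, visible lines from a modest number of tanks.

The most consequential choice is the activator, and Gal4-VP16 should be the default. Attenuated Gal4-FF seems prudent because overexpressed Gal4-VP16 is toxic, yet overt harm has not been evident even in bright VP16 trap lines. Gal4-FF, meanwhile, can cut recovery roughly threefold or worse, and a small screen may yield nothing. The probable reason is that a weak activator, supplied at endogenous levels and hindered by a fusion partner, falls below detection.

This evidence comes from a single backbone, so test any weaker activator beside Gal4-VP16 before raising founders. Inject about 25 pg of each plasmid, with and without 25 pg of transposase mRNA, and image at three days using identical settings. Embryos without transposase should be dark. With it, nearly all should contain fluorescent cells, and 20–30% should show bright or widespread expression. Redesign a dim vector instead of counting on more founders.

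Raise the brightest 20–30%, and with Gal4-VP16 budget about seven screened founders per line. The warning does not extend to Gal4-FF with its own start codon, which works well.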